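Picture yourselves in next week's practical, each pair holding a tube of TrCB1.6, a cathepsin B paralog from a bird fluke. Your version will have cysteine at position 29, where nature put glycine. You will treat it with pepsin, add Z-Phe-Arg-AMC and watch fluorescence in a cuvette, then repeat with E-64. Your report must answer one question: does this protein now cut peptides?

Your trace climbs whenever something frees AMC from the peptide, so you need to identify what is cutting. Ordinarily you would expect E-64 to flatten it. But this revived enzyme keeps roughly a third of its activity even at 100 µM, and that rule would have you throw away a success. It is unstable too, so measure inhibition separately, with equal waits for inhibitor and vehicle.

For your verdict, process the glycine version identically and run pepsin alone. If both stay at baseline while your mutant climbs, write that activity is restored.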